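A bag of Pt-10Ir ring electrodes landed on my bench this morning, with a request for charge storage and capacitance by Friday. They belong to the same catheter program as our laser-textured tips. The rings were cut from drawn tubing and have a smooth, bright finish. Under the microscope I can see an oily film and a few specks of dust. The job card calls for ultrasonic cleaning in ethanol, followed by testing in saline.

Is there anything here that the bath could break? I would worry with the tips, because femtosecond texturing near 10 J/cm² leaves delicate microstructures. A minute of sonication can knock pieces off those, reducing charge storage and capacitance without making the surface look damaged. For such parts I would choose CO₂ snow.

These rings are smooth drawn metal, though. They have no pillars, and all I need to remove is oil and dust. The job card is right, and I will follow it.

I will sonicate them in ethanol, keeping them apart to avoid scratches, then rinse with deionized water and dry them. A look under the microscope will tell me whether the film has gone, which matters because oil can block the electrode surface.

Next I will record voltammograms in phosphate-buffered saline until they settle. Charge storage capacity is ∫|I|dt over one cycle divided by the exposed geometric area, and capacitance comes from a Randles fit. I will report the mean and spread across rings as usual.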